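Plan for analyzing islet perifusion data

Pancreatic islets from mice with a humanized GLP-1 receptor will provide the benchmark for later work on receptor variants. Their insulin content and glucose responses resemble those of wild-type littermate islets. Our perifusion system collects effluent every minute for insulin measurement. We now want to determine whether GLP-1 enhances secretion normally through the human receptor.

At fixed stimulatory glucose, we will titrate native GLP-1 fourfold per step to locate the lowest concentration that consistently enhances wild-type secretion. Both genotypes will then receive vehicle, that concentration, and a fivefold higher one. A conventional saturating challenge could conceal poor sensitivity by pushing both receptors to maximal output.

We will test the genotype-by-concentration interaction on baseline-normalized secretion, treating mice as replicates. Weak enhancement that recovers with more GLP-1 will indicate lost potency with preserved responsiveness. If both concentrations saturate both genotypes, we will dilute further before concluding equivalence.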